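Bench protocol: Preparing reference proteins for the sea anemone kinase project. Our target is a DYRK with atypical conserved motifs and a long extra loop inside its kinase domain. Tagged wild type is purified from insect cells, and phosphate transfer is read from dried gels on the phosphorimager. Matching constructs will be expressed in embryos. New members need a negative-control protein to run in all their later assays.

The usual choice is a β3 lysine-to-alanine mutant, taken on trust. In a divergent DYRK, however, that protein may be about half active, leaving only twofold contrast.

1. Clone several candidates, since any one may fail. Include lysine, catalytic-aspartate, activation-loop tyrosine-to-phenylalanine and atypical loop-residue mutants. Try consensus-restoring changes too, as these can reduce activity.

2. Pick a generic substrate and a linear reaction time using wild type, because exhausted reactions hide differences.

3. Assay all candidates together at equal amounts with a mock purification. Replicate, and use one unsaturated exposure, so that twofold differences are visible.

4. Work out 100 × (mutant − mock) / (wild type − mock), and adopt a stable candidate near zero. This is the deciding step, because it measures inactivity directly.

5. Record embryo phenotype and expression beside activity, without letting them overrule it. Strong dominant negatives can remain active, and inactive proteins can lack any phenotype.

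6. Repeat on a native substrate once one is known, because the evidence behind this caution covers just one kinase and one generic substrate.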